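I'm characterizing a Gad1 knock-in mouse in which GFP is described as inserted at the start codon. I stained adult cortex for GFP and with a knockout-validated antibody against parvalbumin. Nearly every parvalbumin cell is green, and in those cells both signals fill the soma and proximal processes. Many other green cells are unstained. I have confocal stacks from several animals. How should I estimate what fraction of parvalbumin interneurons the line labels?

Overlap between two stains is informative only when they detect separate molecules. That condition can fail when a reporter keeps an in-frame fragment of its host gene and the antibody was raised against that same gene's product. The antibody may then be staining the reporter itself.

Your GFP sits in Gad1, whereas your antibody detects parvalbumin, which comes from a different gene. Any residues left at the insertion would belong to GAD67, so they would not supply a piece of parvalbumin. The shared cytoplasmic pattern is also expected, because both parvalbumin and GFP are soluble proteins. You can count directly.

Define the cortical area and layers, and sample fields systematically. Mark parvalbumin cell bodies with the green channel hidden, including weakly stained ones. Then reveal GFP and score each cell in individual planes, so that stacked neighbors aren't merged. For each mouse, divide double-positive cells by all parvalbumin cells, and report the mean and spread across mice. The remaining green cells are unsurprising, since other interneuron classes also express Gad1.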